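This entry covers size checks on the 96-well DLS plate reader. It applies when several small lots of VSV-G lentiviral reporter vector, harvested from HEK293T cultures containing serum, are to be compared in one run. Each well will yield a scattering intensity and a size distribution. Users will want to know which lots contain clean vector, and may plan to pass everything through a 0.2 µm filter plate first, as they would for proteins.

1. Load unfiltered material for the size measurement. In wells as in cuvettes, this vector forms clusters near 400-500 nm, and filtering PBS-diluted harvest at 0.2 µm discards them with about half the p24.
2. Dilute each lot tenfold in prefiltered, calcium-free PBS. This shows the clusters, which plain buffer does not separate.
3. Make a second tenfold dilution with FBS at a final 10% v/v. Plentiful serum protein relative to virus disperses them. A twofold dilution only shrinks the peak.
4. Include a blank for each diluent, because serum also scatters light.
5. Keep the pH below 7.4 and read promptly, matching standing times across the plate. Alkaline medium containing serum and calcium develops a separate peak near 200 nm within hours.
6. Filter portions of the samples and blanks, then reread with attenuation and measurement position unchanged. Freshly dispersed vector passes through.
7. Record clustered vector wherever serum removes the large peak and the signal above the blank survives filtration. Where the peak remains, dilute further at 10% FBS, then try anti-VSV-G pull-down with protein A/G beads and a beads-only control before classifying that lot.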